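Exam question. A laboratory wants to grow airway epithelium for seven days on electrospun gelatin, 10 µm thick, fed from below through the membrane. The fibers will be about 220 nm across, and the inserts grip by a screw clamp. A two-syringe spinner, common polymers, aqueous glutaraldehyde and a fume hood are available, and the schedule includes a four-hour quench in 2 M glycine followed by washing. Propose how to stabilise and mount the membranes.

Model answer. Residual aldehyde is the obvious concern, but the scheduled quench and washes already address it.

The harder problem is that the reagent is carried by water, which attacks the very structure to be saved. In such cases softening competes with setting, and weakening the treatment may simply leave the material unset.

Gelatin would dissolve in a bath, and even the vapor is humid enough to fuse bare fibers. The cells could then be underfed through a membrane assumed to be porous. Dilution fails too, because fibers treated over 15% solution last a day at most.

The gelatin should therefore be spun onto a far thicker, sacrificial mat of polyvinylpyrrolidone (PVP). Deposit about 175 µm from 10% w/v PVP (1.3 MDa) in ethanol, add the gelatin, and keep the stack desiccated. Crosslink it intact in a closed chamber over 25% glutaraldehyde for 90 minutes at room temperature, as 60 minutes will not give a week's stability.

The PVP becomes a film but does not bury the gelatin, which retains its shape and diameter. Moisture uptake by the PVP is the probable explanation, though the evidence is thin, so the first batch should include a gelatin-only control and electron microscopy of both faces. Clamp the stack dry, gelatin on the seeding side, without sharply bending the brittle backing. Finally, dissolve the PVP by immersion, quench, wash twice and equilibrate in medium.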